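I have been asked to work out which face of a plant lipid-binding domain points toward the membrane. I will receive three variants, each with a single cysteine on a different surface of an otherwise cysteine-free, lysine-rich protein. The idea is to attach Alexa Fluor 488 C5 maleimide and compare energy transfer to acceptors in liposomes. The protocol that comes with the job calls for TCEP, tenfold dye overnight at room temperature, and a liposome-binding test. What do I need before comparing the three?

My whole comparison rests on each dye being where its cysteine is, and this protocol does not establish that. With that much dye and time, maleimide attaches to lysines and the amino terminus. Protein labeled that way can still report binding, so I could end up with three working probes that all carry dye in much the same places.

I also cannot assume that TCEP frees the thiols. Human cytochrome b5 T70C stays a disulfide dimer after TCEP, although 10 mM DTT reduces it. Whether my plant domain does anything similar is something I have to find out for each variant, because dimerization depends on the cysteine's position.

First I will keep back some untreated protein and give the rest 10 mM DTT for half an hour at room temperature. Then I will desalt carefully, since any DTT carried over will use up maleimide. After taking a gel sample, I will go straight into labeling with a fivefold molar excess for two hours at room temperature and then remove free dye. The cysteine-free parent will go through the same steps and should come out nearly unlabeled.

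On a nonreducing gel, I want the reduced, desalted samples to be essentially all monomer next to their untreated counterparts. I will also image the labeled products, since a fluorescent band at double the mass would be a particular warning. If incorporation is low, I will go back over the reduction and DTT removal. More dye or a longer reaction would invite amine labeling.

Even one dye per protein will not tell me the site. I will send tryptic digests for tandem mass spectrometry and have them searched for +698.099 and +716.110 Da on cysteine, lysine and the amino terminus.

Only variants with dye mapped to the cysteine alone will go into the orientation comparison, so I am ordering the parent protein and reserving mass spectrometer time today.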